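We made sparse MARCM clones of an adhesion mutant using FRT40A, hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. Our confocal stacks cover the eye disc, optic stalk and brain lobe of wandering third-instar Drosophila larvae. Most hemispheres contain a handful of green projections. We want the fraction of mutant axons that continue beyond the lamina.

Start from the sources of green signal. Clonal photoreceptors glow because they have lost Gal80. Bolwig's nerve, the larval optic nerve, is expected to glow despite Tub-Gal80, and it also runs through the stalk and past the lamina.

With n clonal axons, d of them deep, counting everything therefore gives (d + 1)/(n + 1) instead of d/n. Four axons that all stop in the lamina would read as 20% deep.

To recover d/n, separate the sources by origin:

1. Find the bundle that arrives from the mouth-hook side, crosses the disc without cell bodies there and ends in the larval optic neuropil. Exclude it from both counts.
2. Accept only axons traceable to green disc cell bodies.
3. Identify R8, which normally projects deep, by nuclear Senseless, and score wild-type clones identically.

Setting n to zero predicts one green bundle and no scored axons. Test that in unshocked larvae of the full genotype, since the evidence for this labeling is limited and qualitative, and its cause is untested.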